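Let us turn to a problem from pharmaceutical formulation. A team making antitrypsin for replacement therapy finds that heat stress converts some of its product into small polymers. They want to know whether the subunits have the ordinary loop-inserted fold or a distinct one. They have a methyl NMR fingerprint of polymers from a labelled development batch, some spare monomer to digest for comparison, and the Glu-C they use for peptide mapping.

Cut the comparison monomer at P1–P1′, using chymotrypsin. Combine enzyme and antitrypsin at a molar ratio of 1:1.5, leave them overnight at 37 °C, inhibit the enzyme and purify the free cleaved form by anion exchange. You will sacrifice a lot of material as covalent complex. Why pay that price? The Glu-C on their shelf cuts four residues earlier, so sheet A is incompletely filled. Methyl signals near its base shift by as much as 0.3 ppm, and the team would blame heat stress for a feature they had built into their own standard.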